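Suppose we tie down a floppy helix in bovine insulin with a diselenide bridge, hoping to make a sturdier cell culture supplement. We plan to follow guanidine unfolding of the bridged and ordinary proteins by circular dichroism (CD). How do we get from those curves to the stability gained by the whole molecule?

Measure core amide hydrogen exchange too, matching buffer, pH and temperature and minimizing dimers. CD reports helix content, which a two-state fit equates with overall folding. If exchange requires complete unfolding and reflects its equilibrium, rates scale as exp(−ΔG/RT). Dividing gives k(parent)/k(bridged) = exp(ΔΔG/RT).

In diselenide-anchored insulin glargine, this predicts roughly fivefold slowing, yet the best-protected amide barely slows. Bovine insulin needs its own test, so calculate RT ln[k(parent)/k(bridged)] and report both gains. Keep CD's value if they agree within error. If exchange falls well short, call neither global.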